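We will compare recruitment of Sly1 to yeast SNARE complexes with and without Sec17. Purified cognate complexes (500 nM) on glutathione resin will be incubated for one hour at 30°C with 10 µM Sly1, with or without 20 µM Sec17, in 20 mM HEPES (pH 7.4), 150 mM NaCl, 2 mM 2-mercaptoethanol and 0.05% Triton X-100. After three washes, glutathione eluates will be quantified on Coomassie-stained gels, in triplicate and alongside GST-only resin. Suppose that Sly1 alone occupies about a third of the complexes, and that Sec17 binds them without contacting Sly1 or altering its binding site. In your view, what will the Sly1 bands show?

Let's start with the binding. We have 10 µM Sly1 against 0.5 µM complexes, so free Sly1 barely changes, and one-third occupancy corresponds to an apparent dissociation constant of roughly 20 µM, ignoring wash losses. We are well short of saturation and could see an increase. But if Sec17 neither touches Sly1 nor alters its site, we have no direct route to changing either its affinity or its off-rate.

Now, one tube contains an extra 20 µM protein, so could that alone raise retention? Sec17 is about 33 kDa, giving roughly 0.7 mg/ml, or less than 0.1% of the volume. Appreciable crowding needs tens of mg/ml, so we are far too low. A carrier effect would require Sec17 to rescue a large share of Sly1 from tube walls or resin. Yet Sly1 is already at roughly 0.75 mg/ml, with Triton present to limit adsorption. Even rescuing 10% would only move occupancy from about 33% to 35%. The GST-only resin, run with both mixtures, will show any change in background sticking.

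We should also ask whether the washes and gel treat both arms equally. A weakly bound protein can dissociate during washing, so our bands may understate equilibrium occupancy. With the same site and off-rate, however, matched washes remove the same fraction in both arms, and that error does cancel. Sly1, at about 75 kDa, runs well clear of Sec17. We just need to normalise to a SNARE band that Sec17 doesn't overlap.

So we should see Sly1 bands of essentially equal intensity with and without Sec17, each corresponding to about a third of the complexes after background subtraction. The Sec17 lanes will simply gain a Sec17 band. A reproducible, substantial increase in Sly1 would suggest that our assumption of independent binding is wrong, since the added protein mass is too small to explain it.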